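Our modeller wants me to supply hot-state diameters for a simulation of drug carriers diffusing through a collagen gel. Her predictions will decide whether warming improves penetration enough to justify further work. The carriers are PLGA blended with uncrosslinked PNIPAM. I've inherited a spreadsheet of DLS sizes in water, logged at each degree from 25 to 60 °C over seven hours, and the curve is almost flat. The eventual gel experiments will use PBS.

Those diameters could wrongly sink the project. Such leisurely warming can suppress nearly all the shrinkage, because crossing speed determines hot size, and the difference lasts in water. I'll use stepped data only to place the transition.

Before sending anything, I'll measure at 25 °C, heat straight to 60 °C at 10 °C/min or above, and remeasure after 30 seconds. I'll also test our intended warming conditions. PBS needs prompt readings, then later ones, as hours of aggregation could hinder penetration. She'll get each diameter with its achieved rate, medium and time since heating.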